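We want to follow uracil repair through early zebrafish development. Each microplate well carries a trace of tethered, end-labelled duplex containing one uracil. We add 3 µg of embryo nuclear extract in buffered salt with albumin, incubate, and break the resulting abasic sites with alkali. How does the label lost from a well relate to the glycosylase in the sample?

Nuclear extract delivers DNA-binding proteins along with glycosylase. Write initial cleavage rate as v = k·m·f, where m is extract mass, k is activity per microgram and f is the accessible fraction of substrate. With little DNA present, raising m probably covers the substrate and shrinks f, so cleavage stays weak and falls above roughly 0.5 µg per well. Spare DNA diverts those proteins, bringing f toward one and giving v ≈ k·m. Therefore, start with 1 µg/ml herring sperm DNA in all samples and standards, and verify proportionality by diluting your embryo extract.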